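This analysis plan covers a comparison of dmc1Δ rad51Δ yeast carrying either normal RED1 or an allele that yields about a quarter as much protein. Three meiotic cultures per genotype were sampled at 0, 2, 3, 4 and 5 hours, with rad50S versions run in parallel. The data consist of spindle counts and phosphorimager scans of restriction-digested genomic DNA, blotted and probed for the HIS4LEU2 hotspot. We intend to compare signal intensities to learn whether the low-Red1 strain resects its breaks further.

Standard lane densitometry is appropriate. Intensity comparisons across Red1 levels go wrong when the signal is Rfa2 staining summed over spread nuclei, since RPA can collect in DAPI-poor clumps that do not report resection. Our signal comes from a probe hybridized to extracted DNA. Protein clumps contribute nothing to it, so no correction for them is needed.

1. Confirm that the scans are unsaturated and that the time-zero lanes show complete digestion. Partial digestion could otherwise be confused with restriction sites lost through resection.
2. Use the spindle counts to choose times before prophase exit in both genotypes. Cells with so little Red1 fail to arrest, making late samples poorly matched.
3. With genotypes concealed, define the same windows in every lane for the parental fragment, the break fragments with their smears, and the bands above the parental fragment. Subtract local membrane background.
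4. Plot each break fragment's profile against the size markers. A smear reaching further down the gel indicates more resection.
5. Quantify the upper bands, which appear when long tracts make restriction sites single-stranded. Calculate H(t) = upper-band signal/total lane signal, and report H(t) − H(0). Dividing by the lane total accounts for unequal loading.
6. Measure break formation in the rad50S lanes as break-fragment signal divided by lane signal. Present it beside the resection values, because the genotypes may make different numbers of breaks.
7. Compare genotypes at matched times, with the culture as the unit of replication. Show all three values, their mean, and a confidence interval for the difference.

We will conclude that resection at this hotspot is more extensive if the low-Red1 strain reproducibly gives a greater upper-band fraction that extra breaks cannot explain. The smear profiles will provide supporting evidence.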